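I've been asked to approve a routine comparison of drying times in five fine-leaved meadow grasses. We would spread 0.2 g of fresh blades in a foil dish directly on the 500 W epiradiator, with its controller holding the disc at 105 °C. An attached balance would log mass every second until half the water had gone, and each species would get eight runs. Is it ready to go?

Thin leaves, a powerful heater and a timed response make me pause. Apply enough heat and the event is over during loading, so every sample ties. Grasses on this disc at full output can ignite instantly, which is why ignition comparisons lift them onto mesh about 1 cm above it.

But that takes a surface at several hundred degrees. Ours is regulated to 105 °C, whatever its power rating. Grass won't ignite there, and losing half its water will take far longer than setting down a dish. The fierce heating is simply missing. I'll approve the plan with the dish on the disc, as written.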